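Procedures that prepare molecules for measurement can also manufacture new ones.

When PCR copies a long and a short splice variant together, strands of unequal length can pair, leaving a loop. These hybrids migrate slowly through a gel and look like additional variants.

When phosphate-labeled phosphatidic acid is digested with bee venom phospholipase, some product can lose its labeled phosphate, probably through a contaminating phosphatase. Equating substrate lost with product gained then overstates the yield.

By different mechanisms, both divert material into forms that nobody planned.

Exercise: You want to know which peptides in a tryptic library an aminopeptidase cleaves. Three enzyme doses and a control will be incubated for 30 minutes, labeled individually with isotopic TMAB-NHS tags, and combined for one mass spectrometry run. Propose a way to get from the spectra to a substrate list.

Solution: Labeling is itself a reaction, so it may divert material too. The tag preparation, like the venom, may contain more than its advertised activity, and altered peptides, like the hybrids, turn up away from their parents. Each channel can lose a different share, producing false cleavage if an enzyme channel loses more, and missed cleavage if the control does.

Specifically, TMAB-NHS impurities can iodinate Tyr and His (+125.897 Da, or +251.793 Da for two iodines) and cyanylate Cys (+24.995 Da). Search for these additions. Then remove all peptides containing those residues, unmodified forms included, because side products may escape detection. For the rest, calculate 1 − enzyme intensity / control intensity, and list those with a consistent dose trend reaching at least 20%.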